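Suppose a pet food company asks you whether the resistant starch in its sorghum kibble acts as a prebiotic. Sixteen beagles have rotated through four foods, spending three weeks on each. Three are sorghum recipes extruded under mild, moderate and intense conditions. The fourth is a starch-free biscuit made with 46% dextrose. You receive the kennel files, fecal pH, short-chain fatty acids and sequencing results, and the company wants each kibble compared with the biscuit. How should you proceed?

Check stool quality on every diet first, and judge resistant starch only among foods the dogs tolerated. A biscuit that is almost half dextrose can cause diarrhea, probably because sugar pulls water into the intestine. Fecal pH may then rise by around a unit, fatty acids may fall by more than half, and many bacterial groups shift. Beside that, ordinary kibble looks like a powerful prebiotic.

So tabulate stool score, fecal dry matter, intake and weight change by diet. With 1 meaning liquid and 5 meaning hard, you want 3.5 to 4. Do not rely on collected fecal mass, because liquid stool gets lost.

Next, assay resistant starch in the finished foods. Ground samples may not predict what reaches the colon, and glucose-based assays can count dextrose as starch. Divide each wet fatty acid concentration by the fecal dry matter fraction. That removes dilution, although it cannot make a sick control valid.

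Now examine all six pairwise contrasts. If the kibbles resemble each other and stand equally far from the biscuit, suspect the biscuit. Read diversity alongside clinical signs, since the Shannon index can rise during diarrhea.

If the biscuit caused diarrhea, report that as the likely source of the gap and analyze the kibbles separately. Over a narrow resistant starch range they may hardly differ, which does not show that resistant starch is useless, especially as processing varies too. Had you fed just one kibble against that control, the effect would be undeterminable. If stool records are missing, say that diarrhea remains likely.

Next time, build the control from pregelatinized starch or the same recipe thoroughly extruded, and keep several resistant starch levels. Laboratories report mixed results, no safe dextrose level is established, and the replacement needs testing too, so pilot it and watch the stools yourself.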